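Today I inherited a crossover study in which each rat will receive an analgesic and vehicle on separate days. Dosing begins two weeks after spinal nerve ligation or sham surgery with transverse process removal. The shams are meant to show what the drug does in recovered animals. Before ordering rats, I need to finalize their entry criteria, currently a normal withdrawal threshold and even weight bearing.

Grade responses well above threshold before the first dose, and compare the shams' change in curve area with that of naive rats. That must be my rule, because our present criteria never probe painful forces and could admit shams whose operated-side paws remain hyperalgesic.

I will test both hind paws preoperatively and on day 14, using ascending filaments from about 0.008 to 100 g, five times each, at least five seconds apart. Nothing, contraction, withdrawal, moving away, and licking or biting score 0 through 4.

My measure is the area under max(mean score − 1.2, 0), always between the force that scored 1.2 preoperatively and the strongest filament. I will subtract baseline and zero negative changes, keeping signed values for inspection. Recovery requires the sham-naive confidence interval to exclude a meaningful excess, based on naive repeatability.

An excess that fades between dosing periods would also shift my baseline, so starting at four weeks may be better. With sparse evidence and conflicting results among labs, I need to check this here.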